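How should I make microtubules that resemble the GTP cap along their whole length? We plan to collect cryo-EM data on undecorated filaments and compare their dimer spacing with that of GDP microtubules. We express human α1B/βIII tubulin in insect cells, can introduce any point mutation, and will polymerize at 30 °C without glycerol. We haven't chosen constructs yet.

Best answer: Whatever change you use to trap the state will recur at every position in the array you are measuring. Ordered assemblies probably amplify such repeated nudges, so a chemically modest replacement need not have modest structural consequences.

For you, the tempting replacement is αE254Q. It retains GTP, resists catastrophe and binds EB3 evenly, but also grows and nucleates too quickly and forms curved filaments. Its dimer rise exceeds the GDP value by about 0.8 Å, against 1.7 Å for the best mimic. You would probably report half the real expansion.

Don't rely on Q alone. Make both αE254Q and αE254N, and begin with 20% Q and 80% N at 10 µM total, with 1 mM GTP. Grow from seeds with 40 nM fluorescent EB3, sampling 5–30% Q closely alongside both pure mutants and recombinant wild type. Pick the fraction that gives wild-type plus-end speed and straight, evenly labelled filaments. Then check nucleation and protofilament number independently, and confirm the incorporated ratio by mass spectrometry. Freeze that mixture without EB3, and reconstruct the 13-protofilament class without imposing symmetry.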